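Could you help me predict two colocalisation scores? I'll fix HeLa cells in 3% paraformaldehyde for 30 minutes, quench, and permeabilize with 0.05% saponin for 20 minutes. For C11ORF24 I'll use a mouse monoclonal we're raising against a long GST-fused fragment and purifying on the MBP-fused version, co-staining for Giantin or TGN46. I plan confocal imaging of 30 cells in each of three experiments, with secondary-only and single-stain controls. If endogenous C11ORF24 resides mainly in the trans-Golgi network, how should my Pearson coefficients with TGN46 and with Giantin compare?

The comparison depends first on what the new antibody recognises. Purification on the MBP fusion selects against GST reactivity, but cannot remove a monoclonal's own cross-reactivity, and secondary-only and single-stain controls would not reveal it. To reverse the ranking, however, an unrelated antigen would have to outshine C11ORF24 and lie closer to Giantin than to TGN46. Diffuse background would simply lower both scores. Nothing here points to such an antigen, and loss of staining after knockdown is the appropriate confirmation for a new clone.

Epitope access is a related consideration. If the fragment is luminal and made in bacteria, glycosylation could hide some of its epitopes on the mature protein. A long fragment offers many alternatives, though, and a masked epitope would most likely show up as poor staining during clone screening. Paraformaldehyde followed by saponin is well suited to Golgi proteins, provided saponin stays in the antibody buffers as usual.

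Optical resolution mainly affects the size of the gap. Giantin marks the rims of cis and medial cisternae, whereas TGN46 marks the trans-Golgi network, a few hundred nanometres away. That distance is near the lateral confocal limit and below the axial one, so both markers will overlap substantially with C11ORF24. The offset is nevertheless normally visible in HeLa cells. Single optical sections and a consistent region around the Golgi will preserve it better than projections or whole-field measurements.

The Pearson coefficient should be higher with TGN46 than with Giantin, with both clearly positive. Rough expectations are 0.7 to 0.9 for TGN46 and 0.4 to 0.7 for Giantin, although absolute values depend on noise and masking. The images should show C11ORF24 coinciding with TGN46 and running alongside Giantin, and the ranking should hold across the three experiments.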